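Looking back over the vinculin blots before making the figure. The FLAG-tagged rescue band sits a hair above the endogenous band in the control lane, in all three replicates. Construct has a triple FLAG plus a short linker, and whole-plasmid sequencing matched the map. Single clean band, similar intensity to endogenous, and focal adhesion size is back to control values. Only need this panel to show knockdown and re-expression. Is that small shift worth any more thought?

No, that shift is what you'd expect. A triple FLAG plus a short linker adds about 3 to 4 kDa, which on a protein of roughly 117 kDa puts the band just above endogenous. The tag is also acidic and can slow migration slightly more than its mass predicts. With a matching plasmid sequence, a single band at near-endogenous intensity and adhesion size restored in the rescue, there is nothing to chase.

Go ahead and make the figure. Show control, knockdown and rescue lanes from the same vinculin antibody blot, with a loading control and a molecular weight marker position. Crop generously enough that the shift stays visible, because it helps show that the rescue band comes from your construct rather than from endogenous protein recovering. Include a FLAG blot if you already have one, but I wouldn't run another gel for it.

For the legend, something like "Re-expressed vinculin migrates slightly above the endogenous protein because of the 3xFLAG tag and linker" is enough. If you add densitometry, use unsaturated exposures, draw the same size box around both band positions, and normalize to the loading control across the three replicates. Keep the uncropped scans with the figure file, since many journals ask for them.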